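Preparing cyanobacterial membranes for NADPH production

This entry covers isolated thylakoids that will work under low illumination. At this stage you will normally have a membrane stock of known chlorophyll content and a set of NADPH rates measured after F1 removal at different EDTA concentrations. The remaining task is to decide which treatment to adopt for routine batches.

1. Disregard any plateau in those rates. EDTA also extracts phycobilisomes, and lost light harvesting masks the benefit of uncoupling.
2. Use 10 mM EDTA to remove F1 thoroughly, then wash twice with 10 mM MgCl₂ buffer to clear the chelator.
3. Rebind purified phycobilisomes to every sample, controls included (20 minutes, darkness, room temperature), and pellet. This matters most, lifting a gain of about one third to around twofold.
4. Adopt a dose that approaches reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP, because gains may vary with strain and lighting.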